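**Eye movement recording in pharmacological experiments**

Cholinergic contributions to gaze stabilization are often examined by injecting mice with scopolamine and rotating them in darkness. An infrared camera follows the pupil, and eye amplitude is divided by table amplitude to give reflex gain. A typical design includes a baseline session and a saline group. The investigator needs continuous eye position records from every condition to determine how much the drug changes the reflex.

Add brimonidine 0.2%/timolol 0.5% drops to the customary pilocarpine, in all groups and all sessions. Pilocarpine constricts through muscarinic sphincter receptors, which scopolamine blocks, and stronger muscarinic drops meet the same obstacle. Brimonidine provides a second route to a trackable pupil by lessening noradrenaline release at the dilator. Uniform treatment prevents the drops from confounding the drug comparison. Because superiority over pilocarpine alone is reported rather than formally measured, confirm beforehand that scopolamine-treated animals remain trackable in darkness, using the smallest effective dose and monitoring alertness.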